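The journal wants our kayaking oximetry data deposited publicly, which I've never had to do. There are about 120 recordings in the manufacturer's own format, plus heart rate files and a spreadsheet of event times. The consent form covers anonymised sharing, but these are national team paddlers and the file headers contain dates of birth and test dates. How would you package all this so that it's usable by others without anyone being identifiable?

I'd export everything to CSV, one file per recording, with oximetry, heart rate and events aligned on elapsed seconds. Synchronise first, then strip birth dates, test dates, clock times and serial numbers. Use random participant codes, including in filenames, and keep the key and native files private.

Add a README covering the device, sampling rate, probe sites, protocol, units and processing, then deposit on Zenodo for a DOI.

National paddlers can be recognised from body size, event or performance, so give demographics only as group summaries and omit the team name. Ask your data protection officer to check the package alongside the paper before uploading. If individuals remain recognisable, use a controlled access repository for the recordings and publish the summaries openly, which journals generally accept.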